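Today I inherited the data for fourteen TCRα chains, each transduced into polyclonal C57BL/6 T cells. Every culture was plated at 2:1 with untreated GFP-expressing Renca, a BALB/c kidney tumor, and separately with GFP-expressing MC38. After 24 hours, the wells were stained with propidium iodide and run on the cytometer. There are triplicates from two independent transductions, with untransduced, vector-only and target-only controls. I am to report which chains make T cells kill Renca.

The only cells these responders met were tumor cells, so I should consider whether useful chains could have slipped through. That happens when proliferation against the tumor determines which chains get a killing test. T cells can kill without measurably dividing, and such a filter may drop around half the killers. In that case I would add splenocytes of the tumor's MHC haplotype and advance chains responding to either stimulator.

Here, though, all fourteen cultures went straight into a measurement of target death. No chain had to make cells divide to be counted, and one that confers killing without proliferation will show up like any other killer. A splenocyte assay could only nominate chains for a test they have already had. I will analyze the files in the ordinary way.

1. I will gate on GFP-positive targets, keeping the scatter gate wide enough to include dying cells, and apply a consistent propidium iodide threshold for each line.
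2. For each well, I will divide dead fluorescent targets by all fluorescent targets.
3. I will inspect the target-only wells for spontaneous death. The untransduced and vector-only wells will give the background killing by polyclonal T cells, which include some alloreactive cells of their own.
4. I will compare chains with both T cell controls by ANOVA with Tukey's correction, handling Renca and MC38 separately.
5. I will call a chain positive if it kills significantly more Renca than the controls do while leaving the syngeneic MC38 at background.
6. I will check that each call holds in both transductions, and flag any disagreement for a repeat.

The report will give the dead fraction of both targets for every chain, with the specific killers marked. Chains at background will be listed as showing no detectable killing under these conditions. The existing design answers the question, so I can start gating now.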